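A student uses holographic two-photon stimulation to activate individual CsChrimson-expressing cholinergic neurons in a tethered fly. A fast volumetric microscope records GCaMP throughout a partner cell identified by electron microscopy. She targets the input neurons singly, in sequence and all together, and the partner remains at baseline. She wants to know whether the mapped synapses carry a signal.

**What would most people try first, and why might it fail?** They would increase laser power, but inhibition in the intact brain can mask even well-driven inputs.

**What should she do instead?** She should bath-apply 150-300 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then repeat her patterns under the drugs, measuring the contacted dendrites separately.

**Which outcome would be convincing?** Disinhibition causes spontaneous firing, so responses must track stimulation and be absent from drug-treated flies without retinal. That supports a pathway without proving it monosynaptic. A flat trace remains inconclusive.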